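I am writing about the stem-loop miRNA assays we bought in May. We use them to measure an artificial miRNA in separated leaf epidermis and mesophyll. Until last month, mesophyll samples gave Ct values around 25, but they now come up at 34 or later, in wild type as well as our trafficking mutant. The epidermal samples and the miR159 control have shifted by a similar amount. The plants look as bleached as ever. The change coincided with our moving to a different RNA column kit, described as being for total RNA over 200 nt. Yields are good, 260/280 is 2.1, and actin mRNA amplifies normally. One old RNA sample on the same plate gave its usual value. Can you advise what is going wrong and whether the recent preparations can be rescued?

The new kit is almost certainly discarding your miRNAs, which are far below its 200 nt cutoff. Yield, purity and actin reflect longer RNA, and the old sample shows that the assays still work.

The recent eluates cannot be rescued, because the small RNAs went into the flow-through. Any saved flow-through or lysate may be recoverable, but otherwise re-extract from frozen or fresh tissue. Keep the eluates for mRNA work, and don't normalise those late Ct values to miR159.

Return to your old kit, or use TRIzol with glycogen carrier. Some column kits also offer a small RNA protocol using extra ethanol. Before processing valuable samples, split one lysate or tissue powder between the methods. Mesophyll should return to about Ct 25 with the old one. Use a single method throughout each comparison.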